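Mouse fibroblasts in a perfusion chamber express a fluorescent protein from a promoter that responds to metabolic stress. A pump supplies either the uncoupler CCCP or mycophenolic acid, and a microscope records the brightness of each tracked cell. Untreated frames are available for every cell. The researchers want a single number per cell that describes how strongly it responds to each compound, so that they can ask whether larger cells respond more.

The right moment to take that number follows from the events between pump and camera.

First, the drug must travel. It arrives after a delay d, roughly the tubing volume divided by the flow rate. Measure d with dye and define t as time since the switch minus d.

Second, the drug must create the stress. CCCP interferes with ATP production directly, whereas mycophenolic acid blocks guanine nucleotide synthesis, so existing pools must run down. Third, the reporter must be made and mature.

For a sustained response, we can therefore write a cell's signal approximately as F(t) = B + A × f(t), where B is baseline, A is response strength, and f rises from zero to one. Subtracting baseline leaves A × f(t). Early on, f is near zero and the result is mostly noise. During the rise, a slow cell looks like a weak one. Only when f is near one does the difference estimate A.

One shared early reading fails because f depends on the compound. For σB in Bacillus subtilis, f reaches one half in about 20 minutes with 40 µM CCCP, and the signal later falls. With 60 µg/ml mycophenolic acid, it takes about 190 minutes and the signal stays high. Fibroblasts need their own doses and curves, which gives this procedure.

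1. Record baselines during steady growth, then image each compound alongside a solvent control. For mycophenolic acid, take frames every 10 minutes for at least 10 hours, and longer if the signal is still rising.
2. Estimate f as (mean signal − baseline)/(maximum − baseline).
3. Find a flat stretch where f stays above roughly 0.9. Average four to six frames there for each cell and subtract B.
4. If the response is transient, sample closely and use the peak minus B.
5. Relate these scores to pretreatment size, with and without dying or crowded cells, which can give false peaks.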